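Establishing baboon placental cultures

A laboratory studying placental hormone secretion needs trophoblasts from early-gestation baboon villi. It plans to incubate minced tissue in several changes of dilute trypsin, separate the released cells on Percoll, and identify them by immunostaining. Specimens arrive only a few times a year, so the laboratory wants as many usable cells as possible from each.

Continue beyond the customary three digests. In early rhesus villi, later rounds can supply most of the good trophoblasts with little stroma after purification, while early rounds carry many cells expressing both cytokeratin 7 (CK7) and vimentin. Baboon tissue may differ, so pilot eight rounds, about 200 minutes altogether, keeping each separate. After Percoll and 24 hours of culture, count CK7-positive, vimentin-negative cells as a percentage of all nuclei. Combine productive rounds that reach 90% and attach and thaw well. Stop digesting when yield drops or vimentin-only cells increase.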